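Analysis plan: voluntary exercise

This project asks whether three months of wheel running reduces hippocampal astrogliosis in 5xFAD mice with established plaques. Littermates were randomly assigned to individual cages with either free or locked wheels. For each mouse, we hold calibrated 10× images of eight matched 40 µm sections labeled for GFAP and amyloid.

A fall in overall GFAP area will not by itself count as benefit, because astrocytes far from plaques may lose staining while reactive clusters persist. We will therefore assess clustered and total coverage side by side in the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.

One threshold will generate all GFAP masks. Analyze Particles will then extract objects of at least 1400 µm² from those masks, with no shape restriction, watershed or hole filling. Before unblinding, we will confirm that this cutoff separates clusters from most single cells and freeze it.

For each mouse, the areas before and after filtering will each be summed across sections and expressed as a percentage of summed region area. Treatment comparisons will allow for litter and multiple testing.

If running alters plaque burden, we will also examine clustered coverage divided by plaque load, recognizing that the denominator alone can shift this ratio.

The two coverages do not diverge in every laboratory or model, so we will check our findings with overlays and reruns at adjacent settings.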